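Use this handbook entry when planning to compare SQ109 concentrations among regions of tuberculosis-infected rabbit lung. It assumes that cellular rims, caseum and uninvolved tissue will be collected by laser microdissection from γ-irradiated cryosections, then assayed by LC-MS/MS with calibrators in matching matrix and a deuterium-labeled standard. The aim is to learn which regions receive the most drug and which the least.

Microdissected SQ109 values fall below homogenate values by an amount that depends on the tissue: approximately tenfold for cellular lesions and 2.5-fold for uninvolved lung. Raw ratios between them are thus skewed about fourfold, despite the standards.

1. Freeze promptly, limit bench time and optimize extraction. This guards against avoidable loss, although the gaps will remain.
2. Reserve unirradiated tissue from the same animals for homogenates. The cause of the shortfall is undetermined, and this reference helps whether handling, extraction or irradiation is to blame.
3. Pair samples by anatomy, because a rim and a whole lesion may truly differ.
4. Fit F = homogenate concentration / microdissected concentration for each tissue, and multiply its readings by F. A single shared factor would leave the skew intact.
5. Plot scaled values against homogenates across animals and times. Agreement supports consistency but cannot prove accuracy.
6. Where caseum lacks a homogenate, start with the cellular lesion F and try a plausible spread around it, since that substitution is unvalidated.

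Compare regions only after scaling, and assign caseum a rank only if it keeps that rank across the spread.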